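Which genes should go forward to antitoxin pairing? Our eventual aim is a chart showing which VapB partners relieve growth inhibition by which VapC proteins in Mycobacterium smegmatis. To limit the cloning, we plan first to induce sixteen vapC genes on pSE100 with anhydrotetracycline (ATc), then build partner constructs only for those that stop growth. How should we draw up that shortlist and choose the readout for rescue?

An induction score arises when ATc relieves TetR repression and the cell makes some amount of protein. Growth stops only if that amount is sufficient, and induction can deliver less than a cell without TetR would make.

Your shortlist could also lose a real inhibitor. Rv3320c is negative with ATc, but lowers transformation at least a thousandfold in M. smegmatis lacking TetR. Whether leftover repression accounts for that particular miss is unsettled. Either way, your chart would lack a row that belongs there.

Build the shortlist like this:

1. Electroporate each of the sixteen constructs into cells without TetR. Include an equal quantity of empty pSE100. This is the addition that matters most.

2. Convert the counts to colonies per microgram and divide by the vector value. If the vector were to give 200,000, you would expect an inhibitor to give about 200 or fewer. A yield of 20,000 would not qualify, because other constructs can fall tenfold.

3. Transform TetR cells with the same DNA and select without ATc, so that a poor preparation cannot pass for an inhibitor.

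4. Take those colonies through induction, spotting tenfold dilutions on plates containing 0 to 50 ng/mL ATc.

5. Keep every gene that is positive in either assay. Mark the remainder as negative at the expression achieved. Before dropping one that matters to your chart, sequence its promoter and insert from transformants and blot its tagged protein beside a known inhibitor.

The rescue readout follows from how each gene qualified, since a partner can only relieve an effect that you can see. For induction positives, ask whether VapB restores growth on ATc. For genes found only by transformation, ask whether co-expressed VapB restores colony yield in cells without TetR, and build partner constructs for both sets.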